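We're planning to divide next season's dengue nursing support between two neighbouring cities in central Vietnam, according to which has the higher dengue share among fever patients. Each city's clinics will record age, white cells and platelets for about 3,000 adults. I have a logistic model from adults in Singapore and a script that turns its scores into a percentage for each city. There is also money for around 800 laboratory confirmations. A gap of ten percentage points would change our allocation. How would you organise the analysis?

Spend the confirmations on measuring each city's share directly. Scripts like yours often use expectation-maximisation, which typically overstates dengue prevalence by roughly a fifth of the true figure when a model moves between Southeast Asian fever populations. Individual errors can be much larger, so you cannot count on them cancelling between cities. Averaging the scores removes most of the overall bias but can still badly misjudge either city.

1. Use the same fever definition, adult age range, confirmation procedure and calendar weeks in both places.

2. Test consecutive eligible patients regardless of score, in matching blocks across the season. Reserving tests for likely cases would spoil the comparison.

3. Allocate 400 tests to each city. A 95% margin d needs n = 3.84π(1 − π)/d², where π is the dengue share, so this gives about ±5 percentage points per city.

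4. Calculate each confirmed fraction, then their difference. Its 95% margin is 1.96√[π₁(1 − π₁)/n₁ + π₂(1 − π₂)/n₂], or about ±7 points at most with these numbers.

5. If the nurses also want patient probabilities, check an adjustment separately in each city, as its benefit is established only when prevalence comes from everyone being scored. First try logit(q) = logit(p) + logit(π) − logit(t), where p is the model's prediction, t is its training prevalence and logit(x) = ln[x/(1 − x)].

6. For that check, split the tested patients into ten groups and adjust each with π from the other nine. Compare calibration and deviance (−2 × log-likelihood) against the original predictions, and retain the adjustment only where deviance falls. If calibration is still poor, try refitting the intercept and slope on logit(p) next.

Base the staffing decision on the confirmed difference from step 4. Favour one city if the gap reaches your ten points and its interval excludes zero, and otherwise keep the allocation as it is.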